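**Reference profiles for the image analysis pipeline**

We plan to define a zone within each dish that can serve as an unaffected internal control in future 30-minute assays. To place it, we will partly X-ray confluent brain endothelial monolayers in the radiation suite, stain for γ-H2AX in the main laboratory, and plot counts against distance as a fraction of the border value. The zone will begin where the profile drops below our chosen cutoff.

A profile from dishes brought back alive can put the control zone too close to the field, among cells that respond in an undisturbed dish. At this endpoint, movement lowers counts about 1.5–3 mm out relative to the border, so the curve drops too soon.

1. **Reserve the suite for the exposure plus 30 minutes and fixation.** The dish must occupy the irradiator throughout.
2. **Deliver cultures early and let them settle and rewarm.** Travel at this point is harmless because radiation has not yet induced anything.
3. **Use a warmed stage and CO2-independent medium.** Cells need their normal temperature and pH while outside the incubator.
4. **After exposure, do not lift, slide or swirl the dish.** This is the step that protects the distant part of the curve.
5. **Fix in position at 30 minutes, then return to the laboratory.** Fixation ends signalling and preserves the marks.
6. **Process unirradiated shams identically and subtract their counts.** They account for background. Having no induced response to lose, they cannot make up for skipping step 4.
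7. **Set the zone from these profiles alone.** Including moved dishes would pull its boundary inward.

Before allowing transport for a different culture or endpoint, where its effect has yet to be established, add these steps.

8. **Compare carried and still dishes, each with shams, over at least three independent runs.** Match medium, holding conditions and fixation time so that the comparison reflects the journey. Heated carriers need this check too.
9. **Blindly score sham-subtracted percent-positive nuclei in a preselected distant band.** Omit border normalisation, since a ratio also changes when the border does.
10. **Approve a consistent transport routine only if both groups clearly exceed shams and agree within a preset margin.** Two absent signals would agree without showing anything. If scores differ, stop carrying or report the bias. If the outcome is unclear, keep dishes still.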